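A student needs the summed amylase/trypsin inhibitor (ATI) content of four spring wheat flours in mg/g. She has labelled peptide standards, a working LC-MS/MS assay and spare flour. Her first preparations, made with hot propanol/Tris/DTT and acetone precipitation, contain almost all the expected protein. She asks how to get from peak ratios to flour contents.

Begin with fresh extracts, treating 50 mg flour twice with 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8) for 30 minutes at room temperature. The reason follows from what a ratio measures.

Suppose the flour holds N nanomoles of one ATI. Fractions e, c and d pass through extraction, cleanup and digestion. With S nanomoles of standard per whole extract, the light-to-heavy ratio is R = Necd/S. Ion suppression cancels, but ecd remains. The reported content, R × S × kDa / mg flour, is thus the true mg/g multiplied by ecd.

She must therefore maximise ecd for ATIs, whereas bulk yield mostly reflects gluten. Relative to bicarbonate, the propanol procedure tends to give smaller ecd for 0.19, 0.53 and WASI, and similar values for CM types. Its sum consequently falls short, although the responsible step is uncertain.

Vacuum-dry the pooled bicarbonate supernatants, redissolve in equal volumes of Tris (pH 8.5) and 1-propanol, and spike. Reduce, alkylate, dry, digest overnight with trypsin and quantify manually verified peptides. Because the evidence is inconsistent, confirm the advantage for each ATI with replicate preparations by both routes.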